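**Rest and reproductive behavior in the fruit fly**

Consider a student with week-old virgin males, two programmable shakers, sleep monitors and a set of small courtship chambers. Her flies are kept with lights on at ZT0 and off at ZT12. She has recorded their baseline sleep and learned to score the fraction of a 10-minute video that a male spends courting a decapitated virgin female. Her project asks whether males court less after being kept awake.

The answer depends heavily on the hours she chooses. The natural choice, ZT12-ZT0, leaves courtship nearly normal and invites a false general conclusion. Twelve hours at ZT16-ZT4 reduces courtship, although the later test time may contribute. Sixteen hours impairs it severely, whether ending at ZT0 or ZT4.

She should therefore shake for 16 hours, for instance over ZT8-ZT0 at 15 seconds per minute. Because shaking is also a physical stress, the second machine should deliver an equal dose in less time:

Total shaking = window length × fraction of time spent shaking.

Here, 16 × 15/60 gives four hours, which she can match with ZT16-ZT0 at 30 seconds per minute. The windows must end together, since flies shaken the previous day could recover overnight. About 30 minutes afterward, she tests both groups alongside undisturbed males. Much stronger courtship after the short window points to prolonged sleep loss.

She should also confirm that the males still walk and that parallel 16-hour flies sleep more afterward than at the same baseline hours. The evidence for these schedules is narrow, so her own strain deserves a pilot.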